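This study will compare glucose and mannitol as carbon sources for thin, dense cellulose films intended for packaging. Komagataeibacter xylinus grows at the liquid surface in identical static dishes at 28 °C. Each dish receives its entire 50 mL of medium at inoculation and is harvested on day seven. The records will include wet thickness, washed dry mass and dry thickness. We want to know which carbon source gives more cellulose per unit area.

All the medium is present before any pellicle forms. Stacks of unbonded sheets arise when later feeds submerge a floating pellicle and a new one grows above it, which is why thick, top-fed cultures are anchored in mesh of about 1 mm aperture. These dishes receive no later feeds, so ordinary unsupported culture is appropriate, and it suits the dense film required.

The analysis will therefore follow the usual course.

1. Each dish will count as one replicate, with incubator positions assigned at random.
2. All films will be washed identically and dried to constant mass.
3. The primary outcome will be dry mass divided by the dish's internal area.
4. We will report the difference between the group means with a Welch 95% confidence interval, and plot every dish.
5. Thickness and density will be secondary outcomes, with density calculated as dry mass divided by the product of dry area and dry thickness.

Slowing growth near day seven is expected and will not justify excluding a dish.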